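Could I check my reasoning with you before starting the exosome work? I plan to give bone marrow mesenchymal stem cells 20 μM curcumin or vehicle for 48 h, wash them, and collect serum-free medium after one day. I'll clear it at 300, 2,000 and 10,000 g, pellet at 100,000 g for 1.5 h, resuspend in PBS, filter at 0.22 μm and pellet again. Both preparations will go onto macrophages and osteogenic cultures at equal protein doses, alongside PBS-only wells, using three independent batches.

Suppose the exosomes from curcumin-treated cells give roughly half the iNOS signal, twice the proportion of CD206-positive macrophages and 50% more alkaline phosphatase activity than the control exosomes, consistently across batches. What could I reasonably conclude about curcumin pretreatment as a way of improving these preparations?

I'll follow the curcumin first, since it could act on the recipient cells itself. Ten millilitres at 20 μM contains 200 nmol. Much of that degrades over 48 hours, and most of the rest leaves with the medium and washes. What the cells retain faces another day of metabolism, and anything released in solution is largely discarded over two pelleting steps. If, roughly, 1% survives washing and 1% of that reaches the final pellet, I get 20 nM in a millilitre of assay medium, well below the micromolar levels usually needed. Free drug is therefore an unlikely explanation, while any curcumin delivered within vesicles is part of what pretreatment produces.

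Next I follow the vesicles. The clearing spins remove cells, debris and many larger vesicles, the filter removes aggregates, and the final pellet holds small vesicles with some accompanying protein. Could curcumin change their size or charge, and so their recovery or uptake? It could, but vesicles of around 100 nm would need to enlarge or aggregate substantially to be filtered differently, which seems unlikely with so little drug remaining. Equal protein dosing compensates for overall losses, and better uptake would itself be an improvement. Particle counts and sizing would help explain the effect, including whether there are more vesicles per microgram, without overturning the comparison.

With those results across three batches, I would conclude that curcumin pretreatment gives preparations that, per microgram of protein, shift macrophages further towards an M2-like marker profile and produce more early osteogenic activity in vitro. The PBS wells will show how much the control preparation does by itself. That is a reasonable basis for calling it an improvement in these assays, while leaving open whether altered cargo, vesicle-bound curcumin or uptake is responsible, and whether mineralisation or bone repair also improves.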